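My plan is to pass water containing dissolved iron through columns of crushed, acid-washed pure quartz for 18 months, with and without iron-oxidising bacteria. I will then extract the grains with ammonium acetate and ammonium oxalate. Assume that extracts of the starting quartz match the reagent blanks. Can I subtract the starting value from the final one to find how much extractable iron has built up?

A hasty reading would lump your quartz with crushed basalt and throw out a perfectly good subtraction. The trouble with rocks such as basalt or granite is that the reagents dissolve some starting material, and the yield can shrink during long leaching. Taking away the initial value then removes too much, sometimes enough to leave a negative answer.

That requires an extractable pool at the outset. Your quartz gives the same signal as the blanks, so it has nothing measurable to lose, and its contribution is negligible beside any clear accumulation.

For each reagent, subtract the blank concentration, multiply by extract volume and divide by dry sample mass. Then take final minus initial, the latter being effectively zero. Average over replicate columns, and compare those with and without bacteria to see what difference the organisms make. Naming the iron mineral would take separate evidence, but measuring the buildup does not.

Go ahead with the subtraction, and report the result as accumulated acetate-extractable and oxalate-extractable iron.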